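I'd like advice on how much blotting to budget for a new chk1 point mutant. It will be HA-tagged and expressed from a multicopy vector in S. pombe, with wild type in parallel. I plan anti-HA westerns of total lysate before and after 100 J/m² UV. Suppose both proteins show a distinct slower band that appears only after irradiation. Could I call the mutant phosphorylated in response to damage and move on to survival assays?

You could, and the lysate westerns are all you need to budget for that outcome.

Extra work becomes necessary when a mutant shows no shift. Multicopy Chk1-D469G, for example, looks unshifted in total lysate after UV despite being phosphorylated, so mutants like it need immunoprecipitation and a phospho-S345 blot before anyone scores them negative. In the outcome you describe, the mutant itself shifts. The weakness of the direct blot is that it can overlook a response. That weakness cannot produce a slower band that depends on irradiation.

Prepare the lysates with phosphatase inhibitors and load each strain's untreated and irradiated samples in adjacent lanes of one gel. Run it far enough to separate the two forms, probe for HA, and do your usual biological repeats. There is no reason to spend 10 mg of protein per sample confirming a clear positive.

With that band in hand, report that the mutant undergoes damage-induced phosphorylation as judged by mobility shift, and start the survival assays.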